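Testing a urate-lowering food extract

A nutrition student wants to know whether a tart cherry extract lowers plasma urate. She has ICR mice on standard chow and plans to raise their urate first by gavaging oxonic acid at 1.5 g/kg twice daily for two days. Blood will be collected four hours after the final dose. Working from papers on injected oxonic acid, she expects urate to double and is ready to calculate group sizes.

Plasma urate can remain near saline levels under this regimen, apparently because uricase is only partly inhibited. The extract might therefore have no rise to reverse. Adding 1.5 g/kg inosine per dose gives only about 120 µM. A precursor is not always necessary, since oral potassium oxonate alone, at 250 mg/kg daily for seven days, can raise urate in Kunming mice, alongside kidney injury.

Laboratories get differing results, so pilot your chosen regimen against saline, sampling around one, two, four and eight hours. Calculate group sizes from that difference instead of scaling from injections.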